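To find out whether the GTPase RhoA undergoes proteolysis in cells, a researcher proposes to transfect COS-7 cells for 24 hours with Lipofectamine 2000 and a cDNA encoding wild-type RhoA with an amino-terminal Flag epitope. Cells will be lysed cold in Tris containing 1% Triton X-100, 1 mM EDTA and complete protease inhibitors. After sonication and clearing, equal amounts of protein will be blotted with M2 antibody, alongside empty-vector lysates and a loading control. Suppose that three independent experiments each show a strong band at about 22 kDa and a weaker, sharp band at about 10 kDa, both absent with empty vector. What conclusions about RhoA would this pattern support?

Let's follow a RhoA molecule from its synthesis. Flag sits at its amino terminus, so anything M2 detects specifically should retain that end. The 22 kDa band fits the intact protein, and the 10 kDa band fits roughly its first 80 residues plus the tag. Its absence with empty vector argues against a cross-reacting cellular protein. Could our molecule have been born short? An aberrant transcript or premature termination could do that, but a sharp product from an ordinary wild-type cDNA is more simply explained by cleavage at a preferred site.

For up to a day, the molecule lives in a cell exposed to transfection lipid and making excess RhoA. Some of that excess may lack its protective partner RhoGDI, and some cells may be stressed or dying. Since the fragment is a minor species, either population could contribute appreciably. That would still be proteolysis in cells, although it limits what we can say about endogenous RhoA.

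Then comes lysis, when our molecule meets proteases released from other compartments. To account for the band, these would have to cut a compact, folded protein reproducibly during brief handling in the cold, despite EDTA and broad inhibitors. EDTA can loosen RhoA's hold on magnesium and nucleotide, and sonication can warm the sample, but with short pulses on ice this remains the less likely source. Lysing a parallel dish directly in hot SDS would be an easy confirmation.

The pattern therefore supports the conclusion that some expressed Flag-RhoA is proteolysed in COS-7 cells, leaving an amino-terminal fragment of about 10 kDa that is stable enough to detect. We cannot see the untagged remainder, and the band intensities don't give a cleavage rate. The protease, the exact site, any function of the fragment, and whether endogenous RhoA behaves likewise remain open.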